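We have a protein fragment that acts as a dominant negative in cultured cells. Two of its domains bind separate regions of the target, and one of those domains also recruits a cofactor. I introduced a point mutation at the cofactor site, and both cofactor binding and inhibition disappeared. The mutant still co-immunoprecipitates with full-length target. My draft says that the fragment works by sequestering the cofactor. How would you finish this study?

First find out whether the mutant retains both target contacts. One can be enough for co-immunoprecipitation, so your mutation may have broken the other without changing the band.

Call the target regions A and B. Compare wild-type and mutant inhibitor against full-length target, target lacking A, and target lacking B, checking inputs throughout. Removing B tests contact A, and removing A tests contact B. Each test is informative only if the wild-type inhibitor binds. Use precisely the fragment that inhibited, because a mutation can behave differently in an isolated domain.

If both contacts survive, the cofactor interpretation gains support. If one vanishes, revise the draft to say that the mutation disrupts cofactor binding and one target contact, either or both of which may be needed for inhibition.

In that event, disable the surviving contact in the otherwise normal inhibitor. Continued inhibition would mean that your original control reported a dispensable interaction. Also measure binding and inhibition for shorter fragments. One that inhibits without binding the cofactor would argue against simple sequestration.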